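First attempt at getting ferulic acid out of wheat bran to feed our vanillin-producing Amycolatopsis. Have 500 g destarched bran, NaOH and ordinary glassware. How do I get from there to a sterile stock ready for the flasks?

Use alkaline hydrolysis, and expect roughly 1 to 3 g. Try 50 g first:

1. Stir in 750 mL of 2 M NaOH for four hours at 30 °C, covered and dark. Wear goggles.
2. Strain, acidify to pH 2 with HCl on ice, and centrifuge.
3. Extract the supernatant three times with half volumes of ethyl acetate, inverting gently to avoid emulsions. Rinse the pellet with solvent too.
4. Wash the pooled extracts with brine, dry over sodium sulfate and evaporate completely in a hood.
5. Dissolve in about 10 mL of water, adding NaOH to pH 7 to 7.5.
6. Filter at 0.2 µm rather than autoclaving, assay by HPLC and freeze in dark aliquots.

Feed grown cultures 1 g/L initially, alongside a commercial ferulic acid control. If stronger feeds stall and step 5 took well over one NaOH per ferulate, suspect other acids and their sodium. Try extracting near pH 5.5 and back-extracting into water, checking recovery since ferulate may transfer poorly.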